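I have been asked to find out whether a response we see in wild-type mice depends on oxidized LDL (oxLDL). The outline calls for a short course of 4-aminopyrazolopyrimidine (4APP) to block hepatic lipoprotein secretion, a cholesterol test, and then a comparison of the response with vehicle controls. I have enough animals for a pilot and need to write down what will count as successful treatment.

What has to fall is oxLDL per mL of plasma, and cholesterol cannot tell me that. The mice will keep oxidizing whatever LDL remains. Relative to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. 4APP can halve the first term while the second nearly doubles, leaving exposure near 100%. I could dismiss oxLDL without ever having lowered it.

I will collect plasma into EDTA and antioxidants, then assay equal volumes with E06, an antibody against oxidized phospholipids, and anti-apoB, including native and oxidized LDL standards. Success means that E06 signal per mL falls beyond assay error and vehicle variation. E06/apoB gets its own column, since it describes oxidation per particle. Cholesterol only confirms that the drug acted.

If the total holds steady, I must reduce oxidation too, perhaps using mice lacking the oxidase Nox2, with their own vehicle controls. Any lost response should return with added oxLDL, but not native LDL at equal apoB.

Evidence for this offset is thin and short-term, so my pilot must establish its size here.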